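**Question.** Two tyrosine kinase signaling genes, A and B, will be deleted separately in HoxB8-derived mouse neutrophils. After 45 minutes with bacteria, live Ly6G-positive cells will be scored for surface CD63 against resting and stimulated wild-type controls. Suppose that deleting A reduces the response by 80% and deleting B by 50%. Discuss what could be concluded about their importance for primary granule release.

**Model answer.** The design equates a single marker with a single source. Any overlooked source adds to the signal and is mistaken for the intended one. Thus a mouse GFAP-CreER line, supposedly acting in glia, also deletes genes in a few skin vessel cells, with consequences that have nothing to do with glia.

Here the overlooked sources are other vesicles carrying CD63. Cells lacking B might release nothing and still stain, so that B is wrongly judged less important.

No ranking is yet justified. Probably because of such vesicles, a complete block of myeloperoxidase secretion can leave CD63 near half its stimulated level, while another perturbation lowers both together. A further, empirical complication is that signaling knockouts can start with less surface CD63, which could inflate A's apparent effect.

Each genotype needs its own resting and stimulated wells, with equal cell numbers. Check viability, assay supernatant myeloperoxidase by ELISA, and subtract each genotype's resting value. Rank the genes by how much of the wild-type increase is lost over at least three independent experiments, treating differences within noise as ties.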